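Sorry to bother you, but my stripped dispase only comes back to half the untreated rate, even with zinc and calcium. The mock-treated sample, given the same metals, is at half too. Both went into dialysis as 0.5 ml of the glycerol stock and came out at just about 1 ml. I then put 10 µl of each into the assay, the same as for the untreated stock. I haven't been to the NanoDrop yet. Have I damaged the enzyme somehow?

Probably not, because dilution explains it. Glycerol draws water in during dialysis, and going from 0.5 ml to 1 ml halved the concentration, so your 10 µl contained half as much enzyme. The stripped sample matching the mock suggests that reactivation was essentially complete.

Repeat the assay with 20 µl of each dialysed sample against 10 µl of stock plus 10 µl of buffer, keeping the final volume and metal concentrations equal. Then measure A280, blanking each against its own buffer, and compare rates per microgram of protein. They should come out about the same.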